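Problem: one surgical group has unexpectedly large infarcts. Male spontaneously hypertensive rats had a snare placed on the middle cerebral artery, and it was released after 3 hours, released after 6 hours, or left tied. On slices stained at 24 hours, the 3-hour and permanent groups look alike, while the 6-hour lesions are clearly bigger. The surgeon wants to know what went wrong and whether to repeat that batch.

Possibly nothing went wrong. Late reflow can add injury well after it stops saving tissue, so permanent occlusion sets no maximum. In this model, 6-hour release can give about 1.5 times the permanent volume, even with edema correction.

Before blaming technique, confirm that shams are undamaged. Then divide contralateral by ipsilateral hemisphere volume; a lower ratio in the late group means extra swelling, consistent with reperfusion injury. If both checks hold, keep the batch. Findings vary between laboratories, so confirm the excess against concurrent permanent controls in your next run.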